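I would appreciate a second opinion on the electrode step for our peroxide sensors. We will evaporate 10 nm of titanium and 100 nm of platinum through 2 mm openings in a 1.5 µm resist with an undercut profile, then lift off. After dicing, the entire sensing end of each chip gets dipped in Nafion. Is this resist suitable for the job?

Yes, keep your resist. Much taller walls, around 15–20 µm, are advisable when lifting off spin-cast Nafion, which arrives as a deep liquid layer that can submerge low steps and dry into a sheet. Your liftoff involves only evaporated metal, so there is no wet layer, and the resist is gone before the Nafion dip.

Your 1.5 µm is over thirteen times the 110 nm stack, which is ample with an undercut. Evaporate, soak in your usual remover, rinse and inspect the edges as normal.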